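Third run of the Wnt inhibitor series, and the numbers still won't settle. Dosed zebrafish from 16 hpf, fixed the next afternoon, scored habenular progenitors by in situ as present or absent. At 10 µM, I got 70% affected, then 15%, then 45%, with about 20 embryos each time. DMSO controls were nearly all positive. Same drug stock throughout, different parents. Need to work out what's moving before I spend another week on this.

My best bet is stage at fixation. "Next afternoon" could span several hours around when habenular progenitors first become detectable. If your probe is cxcr4b, the paired patches at about 28 hpf are mainly pineal neurons, so an early run could score as present, controls included, with no habenular signal. Slightly later, a small drug-induced delay could read as absent. Yes/no scoring would amplify that, especially if staining time varies. Sampling 20 embryos gives roughly 20 percentage points either way, too little to comfortably explain 15% versus 70%.

Next comes effective dose, through precipitation, uneven mixing or stage at dosing, and then clutch sensitivity. Steady stock decay fits poorly with the rebound in run three.

First rescore the existing embryos blind as normal, reduced or absent, excluding the pineal, and compare their stages. If the rates track stage, timing is probably it.

Then run three separate clutches on one day, dosing at 14 somites and holding at 28.5°C. They should all be dechorionated and get one fresh 10 µM mix, with matched DMSO controls and equal numbers per volume. Fix 20 per group at 36 hpf, when habenular cxcr4b is robust, and 20 at 48 hpf to confirm with brn3a, and stain everything together.

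Missing cxcr4b followed by normal brn3a suggests delay, while disagreement between clutches points to the parents. If they agree, day-to-day timing or handling was the likely variable. If it still wobbles, try 5, 10 and 20 µM with axin2 as a readout, since 10 may sit on the steep part of the curve.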